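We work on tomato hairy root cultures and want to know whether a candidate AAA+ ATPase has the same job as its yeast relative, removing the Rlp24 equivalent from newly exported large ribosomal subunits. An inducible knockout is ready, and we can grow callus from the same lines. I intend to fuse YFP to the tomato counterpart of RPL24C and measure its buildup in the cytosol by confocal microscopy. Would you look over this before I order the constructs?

Order an N-terminal YFP fusion to the tomato NOG1-1 counterpart as well, because reporter choice matters most here. In Arabidopsis, RPL24C-YFP is abundant in the cytosol from the outset, and blocking release reduces that signal, opposite to yeast and human cells. Images combine free and bound protein, so more can be stuck on particles while less is visible overall. Tomato may or may not behave this way, and your uninduced roots are the first check.

1. Examine each fusion without induction. Reject any whose cytosol rivals its nucleolus. You want an almost empty cytosol and a factor whose release depends on the step you are disrupting. NOG1-1 is the first choice, with BUD20-YFP as a less well supported reserve.
2. Test shuttling with leptomycin B at 10 µg/mL, which should hold the reporter in the nucleus.
3. Photograph induced and control meristems with the same settings. Start at about three days, although that timing comes from Arabidopsis and may need adjusting. If possible, give the ATPase a second fluorescent tag so that its disappearance marks knockout cells.
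4. Subtract background from mean cytosolic intensity and look for an increase. You may also report (cytosol − background)/(nucleus − background), but a dimmer nucleus alone will raise that ratio.
5. Derive your threshold from how much control roots differ from one another. The plant imaging evidence is too sparse to provide a number.
6. Harvest callus about six days after induction, separate cytosolic 60S particles on sucrose gradients, and analyze them by mass spectrometry, normalizing to total signal. The counterparts of RPL24C, NOG1-1 and BUD20 should all exceed control levels.

Keep that last step even if the pictures look convincing. The order of release in plants is inferred from yeast, and a different maturation defect could also leave NOG1-1 in the cytosol.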